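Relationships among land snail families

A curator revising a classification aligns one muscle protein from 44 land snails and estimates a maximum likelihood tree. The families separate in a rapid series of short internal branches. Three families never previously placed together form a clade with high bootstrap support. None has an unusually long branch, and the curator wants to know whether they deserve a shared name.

Slowly evolving families can cluster through retained ancestral residues when their faster relatives attract each other, even with high support. Before naming the group, rank divergence independently of the tree. Count each sequence's unique substitutions at nearly invariant columns, and record where 100 random sequences, added singly, attach under parsimony. Remove branches attracting at least 5% and repeat for about four rounds, because extreme branches mask moderate ones. If the three families consistently rank slowest, divergence alone predicts their grouping. Report it as indistinguishable from artifact, although it could still be true.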